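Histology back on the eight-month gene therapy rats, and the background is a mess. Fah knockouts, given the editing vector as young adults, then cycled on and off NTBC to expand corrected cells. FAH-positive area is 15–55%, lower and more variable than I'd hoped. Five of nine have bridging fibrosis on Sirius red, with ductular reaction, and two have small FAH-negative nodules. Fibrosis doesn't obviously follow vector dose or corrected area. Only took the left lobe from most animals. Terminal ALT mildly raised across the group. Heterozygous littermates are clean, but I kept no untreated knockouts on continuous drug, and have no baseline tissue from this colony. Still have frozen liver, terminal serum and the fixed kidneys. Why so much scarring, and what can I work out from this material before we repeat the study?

The NTBC cycling is the likeliest cause. Fah-null rats scar much more readily than mice, and uncorrected tissue is injured with every withdrawal. Inadequate maintenance dosing comes next, with vector toxicity less likely given no dose relationship.

First, plot fibrosis against days off drug. Measure editing and vector copies in several frozen pieces, although one lobe may misrepresent the liver. Run serum bilirubin, AFP, succinylacetone and NTBC, since high succinylacetone on drug suggests underdosing. Kidney tubular damage would also support inadequate cover. Have a pathologist assess the nodules, which could be early tumours of uncorrected cells.

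For the repeat, use short, fixed injury phases, since weight loss tracks liver injury poorly in these rats. Try five to seven days at 0.2 mg/L, then four at 5 mg/L. This can still scar, so pilot it with ALT and Sirius red, lengthening recovery if needed. Sample every lobe. Include baseline tissue, cycled vehicle controls and continuously dosed knockouts with and without vector. Check initial editing too, because starting higher means fewer cycles.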